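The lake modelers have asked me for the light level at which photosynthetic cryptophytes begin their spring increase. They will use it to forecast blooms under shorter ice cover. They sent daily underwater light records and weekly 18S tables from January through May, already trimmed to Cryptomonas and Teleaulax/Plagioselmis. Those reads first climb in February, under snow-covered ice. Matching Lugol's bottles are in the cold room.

The threshold depends on the onset date, and February's rise could be heterotrophs. Even with CRY1 and Goniomonas gone, numerous cells without plastids seem able to pass as photosynthetic genera, which could set my threshold too low. That evidence is slim, but the bottles will show whether phototrophs rose. I'll settle each sample, count and size the chloroplast-bearing cryptophytes, and sum concentration times mean cell volume over taxa. This biovolume curve will supply the onset date, and only then will I look up the corresponding light for the modelers.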